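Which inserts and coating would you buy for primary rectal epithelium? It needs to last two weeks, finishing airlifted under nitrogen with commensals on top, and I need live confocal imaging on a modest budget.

I'd buy transparent 8 µm PET, rat-tail collagen I and Matrigel. Airlifted colonic sheets on the usual 0.4 µm PET can break down under anoxia with bacteria. A thin collagen film over large pores helps them hold, while large pores alone prevent confluence.

1. Anchor the film by treating the membrane with plasma, APTES and glutaraldehyde. Gel 200 µL of neutralised 1 mg/mL collagen per 12 mm circle, dry at 40 °C for at least 5 hours and rinse. Mount, disinfect and coat with 1% Matrigel.
2. Seed about 200,000 cells per 0.33 cm² with 10 µM Y-27632, and airlift once confluent, around day seven.
3. Keep the basal medium oxygenated and gently rocked under nitrogen, and limit commensals to the last day or two.
4. Image in a glass-bottomed dish using a long-working-distance 20x objective and red or far-red dyes to limit membrane background.

This is unproven for rectal cells, so pilot the full exposure beside 0.4 µm Transwell-Clear with collagen IV (10 to 30 µg/cm², two hours, 37 °C). Collagen-coated PTFE is clearer when wet if imaging disappoints, though it's fragile. Avoid polycarbonate, which is too opaque. Request samples and check your objective reaches the cells before ordering.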